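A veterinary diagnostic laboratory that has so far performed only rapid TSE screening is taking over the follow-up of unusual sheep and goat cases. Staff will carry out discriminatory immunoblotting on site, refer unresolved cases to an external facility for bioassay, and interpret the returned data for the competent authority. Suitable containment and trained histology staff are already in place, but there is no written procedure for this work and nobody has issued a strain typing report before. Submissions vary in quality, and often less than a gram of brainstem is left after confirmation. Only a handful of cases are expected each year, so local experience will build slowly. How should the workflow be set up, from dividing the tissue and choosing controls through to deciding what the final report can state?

Adopt the reference laboratory's discriminatory blot protocol as your written procedure, and agree referral rules and report wording with the authority beforehand.

1. Record genotype, tissue site and condition. Keep any fixed obex for immunohistochemistry, and request cerebellum and lymph node.
2. Reserve bioassay tissue first, ideally 0.3 to 0.5 g, using disposable instruments. Store it untreated at minus 80°C and aliquot the rest for blotting and repeats. If there is too little, consult the receiving laboratory before cutting.
3. Run parallel blots with a core antibody such as Sha31 and an N-terminal antibody such as P4. Include classical scrapie, BSE (preferably ovine) and negative brain, adding atypical scrapie when suspected.
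4. Accept runs only when controls separate clearly. A lower unglycosylated band with reduced P4 binding suggests BSE, although CH1641-like scrapie looks similar.
5. Repeat doubtful results once, then refer for secondary molecular testing and, if needed, bioassay of one homogenate in ovine ARQ, ovine VRQ and bovine PrP mice. Request attack rates, survival times, individual blots and pathology against reference strains in each line, allowing two years or more.
6. Read blots and transmission together, because in some lines BSE can give a scrapie-like 21 kDa band, and scrapie a 19 kDa band. Poorer transmission in VRQ mice than in both other lines suggests BSE, though low titre or mixed infection could mislead.
7. Report classical scrapie, atypical scrapie, BSE not excluded, or unsuitable for typing, stating limitations. Reserve "indistinguishable from BSE" for concordant bioassay evidence. Failed transmission or conflicting results do not exclude BSE.

With so few cases, run blinded archived samples twice yearly and have the reference laboratory review your first reports.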